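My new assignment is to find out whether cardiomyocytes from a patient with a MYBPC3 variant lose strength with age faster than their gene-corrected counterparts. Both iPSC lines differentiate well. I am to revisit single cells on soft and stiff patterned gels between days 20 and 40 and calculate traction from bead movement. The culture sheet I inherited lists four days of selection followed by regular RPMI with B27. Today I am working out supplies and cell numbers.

That return to regular RPMI worries me. Glucose makes isolated cardiomyocytes look big and vigorous early, yet it can leave them weaker and shorter-lived later, most of all on stiff gels. That resembles the very phenotype I am seeking.

My default will be to leave them in selection medium for good: glucose-free RPMI 1640, glutamine, B27 with insulin, and 4 mM sodium DL-lactate. I will replate around day 17, including 5 µM Y-27632 and 5% KnockOut Serum Replacement for only 24 hours, and feed on alternate days.

Support for this comes from a single healthy line, and experience elsewhere is uneven. My patient cells might tolerate it poorly, especially if their mitochondria are impaired. I will therefore first take both lines to day 40 in both media on both gels.

To finish with 30 cells, I should mark about 90 on soft gels and let the pilot set a higher figure for stiff ones. I will pace at 1 Hz and report survival beside the geometric mean of each cell's force relative to day 20.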